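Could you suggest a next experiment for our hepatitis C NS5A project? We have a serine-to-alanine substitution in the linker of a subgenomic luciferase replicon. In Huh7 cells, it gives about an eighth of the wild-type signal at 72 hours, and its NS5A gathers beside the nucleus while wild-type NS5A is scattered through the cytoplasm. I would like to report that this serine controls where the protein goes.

The usual next step is to express NS3-5B from a plasmid, which removes low replication as an explanation. That can mislead on its own, because some NS5A mutants cluster from plasmids yet look normal in replicons. Either plasmid outcome needs checking in replicating cells.

Your key comparison is with unrelated mutants that replicate equally poorly. Choose two, perhaps in domain II. For each construct, divide 72-hour luciferase by its four-hour value, then by the same ratio for wild type. Confirm that the controls match your mutant in this value and in NS5A protein level.

Image them together with wild type, your mutant, its phosphomimetic and a polymerase-dead background control. In randomly chosen positive cells, measure each punctum's shortest distance to the nuclear outline, and count puncta separately. Summarize per cell across independent electroporations.

If the matched controls stay dispersed, low replication alone does not explain your clustering. If they also cluster, specificity is unproven. Results are mixed between labs, so check that the pattern holds for both controls in your cells.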